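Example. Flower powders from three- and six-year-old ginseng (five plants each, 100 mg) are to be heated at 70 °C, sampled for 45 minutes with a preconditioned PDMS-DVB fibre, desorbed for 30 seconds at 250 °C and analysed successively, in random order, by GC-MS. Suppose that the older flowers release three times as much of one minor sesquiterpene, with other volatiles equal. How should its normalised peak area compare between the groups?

The obvious expectation is a normalised peak about three times as large in the older flowers. Under fixed sampling conditions, the amount of a minor compound collected by the fibre is approximately proportional to its headspace concentration, even if extraction has not reached equilibrium. The other volatiles are equal, so competition for the coating is similar in both groups.

Normalisation shrinks the ratio slightly, because the extra sesquiterpene also raises the total area. If it makes up 1% of the total in the younger flowers, it becomes 3 parts in 102 in the older ones, a ratio of 2.94.

The short desorption deserves a thought, since material left on the fibre could pass into the next run. To obscure a threefold difference, a large fraction would have to remain, but a thin coating at 250 °C releases most of a sesquiterpene quickly. Random ordering also means that both groups inherit similar residues on average. Even if 5% carried over, samples with true values of 1 and 3 would become roughly 1.05 and 2.95, leaving a ratio near 2.8.

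The straightforward expectation holds. The sesquiterpene's normalised area should be close to three times as high in the six-year-old flowers, probably just under, with some scatter among the five plants and almost no change in the other peaks.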